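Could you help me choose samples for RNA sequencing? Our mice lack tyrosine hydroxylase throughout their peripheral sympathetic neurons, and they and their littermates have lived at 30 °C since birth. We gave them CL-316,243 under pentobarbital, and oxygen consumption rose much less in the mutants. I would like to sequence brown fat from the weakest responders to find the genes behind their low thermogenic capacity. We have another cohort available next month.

A whole-animal CL response depends on oxygen delivery as well as brown fat. Pentobarbital depresses the heart and lungs, and your mutants probably cannot compensate, so you could be sequencing normal tissue. That mechanism is unproven, so check before spending.

Measure the next cohort awake at 33 °C. Acclimate for 90 minutes, inject saline to gauge handling, let expenditure settle, then give CL at 1 mg/kg subcutaneously. Record for three hours and compare sustained rises above baseline. Sequence only if respirometry of freshly digested brown fat, depot mass, or thermogenic proteins support a tissue defect.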